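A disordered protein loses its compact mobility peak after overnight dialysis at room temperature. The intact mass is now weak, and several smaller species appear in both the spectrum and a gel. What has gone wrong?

The protein has most likely been proteolysed. Disordered chains are easily cut by trace proteases during a warm night, and smaller bands on the gel show that this happened in solution. The mobility data from this sample no longer reliably represent the intact protein.

Start from a fresh aliquot and exchange it cold with a spin desalting column just before spraying, or dialyse for a few hours at 4 °C in fresh, filtered buffer. Add protease inhibitors and EDTA beforehand, avoiding AEBSF, which can leave covalent adducts.

Run the undialysed stock on a gel too. If it's already clipped, or degradation recurs, add a purification step. For a heat-tolerant protein, ten minutes at 90 °C and a spin often removes the protease.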